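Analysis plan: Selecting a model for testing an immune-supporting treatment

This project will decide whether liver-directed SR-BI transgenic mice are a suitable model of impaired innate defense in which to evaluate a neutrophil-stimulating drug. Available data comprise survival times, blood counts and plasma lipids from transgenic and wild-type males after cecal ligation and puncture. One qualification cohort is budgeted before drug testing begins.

Models are conventionally accepted on excess mortality over wild-type, but that criterion would also admit mice dying from adrenal insufficiency. Liver SR-BI overexpression can remove nearly all resting adrenal lipid and blunt septic corticosterone despite barely detectable adrenal transgene expression. Evidence across lines is thin, so we will test ours.

Both genotypes will be randomized to vehicle or to methylprednisolone with fludrocortisone, given immediately after surgery and at half dose for four more days. About 17 mice per arm will target a large rescue only, and interaction tests will be exploratory.

The primary estimate will be seven-day survival on steroids minus survival on vehicle, with a confidence interval, within each genotype. A shrinking genotype gap will not count, as it could arise from harm to controls. Satellite groups will provide cortical lipid area and corticosterone at baseline and 24 hours.

Rescue accompanied by depleted lipid and septic corticosterone below wild-type will disqualify the line as a purely immune model. Rescue without those deficits may reflect direct anti-inflammatory action. Absent rescue, we will characterize neutrophil function before testing the drug.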